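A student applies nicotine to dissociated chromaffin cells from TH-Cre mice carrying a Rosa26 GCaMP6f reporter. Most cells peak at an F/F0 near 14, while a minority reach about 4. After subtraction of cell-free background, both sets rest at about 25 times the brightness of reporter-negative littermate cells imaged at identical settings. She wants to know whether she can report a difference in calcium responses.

**1. Start by plotting peak F/F0 against background-subtracted baseline. What would that show here?**

Large and small responses would lie at the same baseline, far above reporter-negative cells. This matters because TH-Cre can label unevenly, even with a Rosa26 reporter. Small ratios confined to barely fluorescent cells with normal kinetics would suggest weak expression. Her small responders are as bright as the others.

**2. Could autofluorescence still account for the gap?**

It could not. With resting indicator fluorescence G, autofluorescence A and true fold change R, observed F/F0 = 1 + (R − 1) × G/(G + A). The littermate cells put G/(G + A) near 24/25 in both sets. A fourteenfold change would therefore read as about 13.5, nowhere near 4.

**3. How should she proceed?**

She should compare F/F0 as usual and report that some cells have smaller relative calcium responses, giving counts, amplitudes, times to peak and half-widths for each animal. Physiological explanations, such as differing nicotinic sensitivity, are now worth testing, although the ratios alone do not identify a mechanism.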